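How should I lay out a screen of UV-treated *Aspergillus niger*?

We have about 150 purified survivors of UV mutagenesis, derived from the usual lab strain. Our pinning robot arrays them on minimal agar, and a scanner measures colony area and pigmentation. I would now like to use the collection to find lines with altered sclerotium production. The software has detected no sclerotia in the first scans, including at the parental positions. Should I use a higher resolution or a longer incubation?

Move this screen onto malt extract agar containing 1% (v/v) Triton X-100, with each line spread as single spores on its own dish. The lab strain is essentially devoid of sclerotia without induction, so even a perfect scanner cannot distinguish it from a defective line. With the detergent, it can produce them abundantly within a week. Putting Triton into your present agar will not do, as minimal and complete media are both nonpermissive.

For a litre, use 30 g malt extract, 5 g peptone of mycological grade, 15 g agar and 10 mL Triton. Make companion dishes without detergent, which will expose any lines that produce sclerotia spontaneously.

Aim for 25–100 conidia on a 9 cm dish, preferably nearer 25. I would not assume pinned spots behave the same way without testing them side by side. Incubate at 30°C and keep the lighting uniform. A dark incubator is fine, although nobody has established that darkness is required.

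Read the dishes on day 6 with a stereomicroscope, concentrating on colony rims, and use those counts to check your software. Read them again on day 14 so that delayed lines are not called negative. Your score is the sclerotia on well-separated colonies divided by the number of such colonies. Also log colonies per dish, the fraction that are positive and their size, because poor detergent tolerance can imitate a developmental block. Measure ordinary growth and spore yield separately, without Triton.

Induction fluctuates, so put the parent on every medium batch, compare within runs, and confirm hits in about three independent runs. Trust a zero only when the parent responded and the line grew adequately. The evidence is qualitative, so pilot the parent first to learn its variability. Should it fail, test 0, 0.05, 0.1, 0.5 and 1%, adding Czapek yeast agar as a second base. Describe your hits as affecting Triton-induced sclerotium formation.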